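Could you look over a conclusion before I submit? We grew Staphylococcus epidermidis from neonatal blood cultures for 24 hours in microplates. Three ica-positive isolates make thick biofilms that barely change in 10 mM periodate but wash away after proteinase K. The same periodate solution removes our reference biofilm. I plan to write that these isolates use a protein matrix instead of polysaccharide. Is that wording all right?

Your data support "protein", but "instead of" needs another experiment. A biofilm can require protein and poly-N-acetylglucosamine (PNAG) together, and periodate may leave it attached, likely because opening sugar rings does not break the chain. Your reference shows only that the solution was active.

First, and most importantly, incubate fresh washed biofilms with the PNAG-cleaving enzyme dispersin B at 20 µg/ml and 30°C for 30 minutes. Run your two original treatments in neighboring wells, with buffer controls and established PNAG-dependent and PNAG-independent strains.

Next, convert blank-corrected crystal violet readings to percentage removal, 100 × (1 − treated/control), and assess them against the references and your replicate variability. Add an anti-PNAG dot blot, because ica carriage doesn't establish production.

If both enzymes detach a film, write "mixed PNAG and protein matrix". If only protease does, your sentence stands with a negative blot. With a positive one, say that PNAG is present without a demonstrated structural role.

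Experience with periodate differs, and some groups see no resistance. Blot-positive, dispersin-sensitive films surviving it would confirm the problem in your hands.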